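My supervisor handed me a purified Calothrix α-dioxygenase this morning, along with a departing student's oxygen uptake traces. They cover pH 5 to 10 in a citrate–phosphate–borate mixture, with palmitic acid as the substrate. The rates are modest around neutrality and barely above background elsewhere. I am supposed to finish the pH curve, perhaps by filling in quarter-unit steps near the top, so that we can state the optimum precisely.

Before adding points, I need to know whether this peak belongs to the enzyme. Every trace was recorded with phosphate present, and α-dioxygenases can be much slower in it. If the inhibition varies with pH, finer spacing would only describe an artifact more precisely. Switching to PIPES, HEPES or MOPS could cause the same trouble.

I will therefore rebuild the curve in individual 0.1 M buffers, taking acetate for pH 5–6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Substrate, 1% Triton X-100 and temperature will stay constant.

My first runs will put Tris beside the old mixture at pH 7. A much faster rate in Tris would implicate the mixture. I need that check because little is known about how widely this sensitivity extends.

I will also pair Tris with glycine at pH 9, keep each buffer as its own plotted series, and check for pH drift, especially at 6 and 7. Poor substrate solubility may lower the acidic points. I will only report a sharp optimum if a second buffer confirms it.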